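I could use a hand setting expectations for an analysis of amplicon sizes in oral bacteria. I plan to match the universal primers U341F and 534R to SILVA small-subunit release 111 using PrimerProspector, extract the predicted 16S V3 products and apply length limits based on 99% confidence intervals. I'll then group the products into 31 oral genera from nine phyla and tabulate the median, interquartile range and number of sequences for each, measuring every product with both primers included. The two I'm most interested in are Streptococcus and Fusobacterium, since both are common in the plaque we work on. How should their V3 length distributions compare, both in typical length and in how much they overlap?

I'll start from the molecule. These primers span about 194 bases in E. coli, primers included. Most length variation in that stretch comes from a stem-loop around positions 455 to 480, which is long in some lineages and much shortened in others. Streptococcus has the long form and Fusobacterium a short one, so I expect a gap of around twenty bases.

If the table came out wrong despite a clean run, I would first look at the database, since successful primer matching can't reveal mislabelled records, sequencing errors or overrepresented species. But to create or erase this gap, a large share of one genus would need the wrong label or a consistent twenty-base error. Ordinary indel errors shift a sequence by a base or two, and scattered mislabelling barely touches a median or quartile. Uneven species coverage could alter the counts and fine spread, but this structural feature is largely conserved within each genus, so using one SILVA release is unlikely to mislead me here.

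I would also look at the length filter, because it could silently discard real short products. Limits covering 99% of the sequences should keep both classes, since short V3 regions are common among bacteria. A confidence interval on the mean would be far too narrow, but that would discard most of the data and be obvious from the counts.

I therefore expect two tight, well-separated distributions, with a median of roughly 194 to 195 bp for Streptococcus and roughly 170 to 175 bp for Fusobacterium, including both primers. Each interquartile range should span only about zero to three bases. Fusobacterium should be about 20 to 25 bp shorter, with no overlap between the interquartile ranges and essentially none overall beyond the occasional aberrant or mislabelled record.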